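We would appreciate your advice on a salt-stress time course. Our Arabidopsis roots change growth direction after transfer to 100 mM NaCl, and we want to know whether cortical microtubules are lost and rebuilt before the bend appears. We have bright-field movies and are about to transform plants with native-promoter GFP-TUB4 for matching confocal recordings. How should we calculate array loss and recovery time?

Both measurements require well-labelled arrays before you add salt. Wild-type GFP-TUB4 is already cytosolic in untreated roots, despite labelling shoots well, so you could mistake poor incorporation for salt-induced disassembly.

Rebuild the reporter with alanine replacing tubulin residue Thr166. This T166A change strongly improves root incorporation. Keep GFP at the N-terminus and about 1.5 kb of native promoter. Boosting expression with 35S would itself reduce growth and survival.

Select from roughly ten lines by filament clarity in untreated roots, and confirm the filaments with an independent label. Normal growth is reported only qualitatively, so check elongation, skewing and cell-file twisting against untransformed plants, with and without salt.

At each time point, calculate density as filament crossings divided by transect length, then divide by that cell's starting density. Run mock transfers alongside. Define recovery beforehand, for example as regaining half the lost density, and compare its timing with bending.

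Confirm apparent losses by antibody staining. Check the timing with another marker too, because T166A removes a candidate regulatory site and its dynamics remain unvalidated.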